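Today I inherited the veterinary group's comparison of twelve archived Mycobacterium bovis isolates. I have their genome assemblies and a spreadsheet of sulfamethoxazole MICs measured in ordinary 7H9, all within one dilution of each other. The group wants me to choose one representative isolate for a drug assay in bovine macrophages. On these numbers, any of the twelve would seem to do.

I can't call them interchangeable yet, because that broth contains no vitamin B12 and host cells probably provide it. In MetH-defective M. tuberculosis, such as CDC1551, B12 switches off the remaining methionine synthase, MetE. Folate apparently gets stuck in its methylated form, and sulfonamide susceptibility rises sharply. A similar isolate here would look ordinary in my spreadsheet. I am extrapolating to M. bovis, so I need to test it.

I'll search the assemblies for metH truncations, then repeat the MICs beside a MetH-intact reference in three versions of our medium. One stays unsupplemented, one gets 1 µM light-protected cyanocobalamin, and one gets that plus 1 mM L-methionine. I'll titrate B12 until the MICs settle and discard any reading whose drug-free well fails to grow.

For each isolate, I'll calculate MIC without B12 divided by MIC with B12. A large ratio flags sensitization, and persistence with methionine makes mere starvation unlikely.

If the isolates split, I'll take both types into macrophages with ordinary serum. Choosing only a defective one would flatter the drug.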